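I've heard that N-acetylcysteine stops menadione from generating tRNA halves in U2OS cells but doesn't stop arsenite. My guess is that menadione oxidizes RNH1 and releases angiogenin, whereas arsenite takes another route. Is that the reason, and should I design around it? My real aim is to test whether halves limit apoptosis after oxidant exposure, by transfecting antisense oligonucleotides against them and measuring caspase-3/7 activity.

Yes, design around it. Your explanation is probable but not established. In U2OS cells, both agents weaken RNH1 binding to overexpressed angiogenin, and N-acetylcysteine (NAC) restores it only with menadione. However, menadione might attach directly to RNH1 cysteines, with NAC intercepting the drug.

With arsenite, you would be studying halves that probably arise independently of oxidation. With peroxide alone, your oligonucleotides would have almost no halves to block.

Not every lab gets the same pattern, so begin with a 5′ tRNA-Gly-GCC northern blot and a viability assay. Compare two hours of vehicle, 100 µM menadione, 500 µM arsenite and 1 mM peroxide, with and without 5 mM NAC. Also pair menadione with a non-thiol antioxidant other than ascorbate, which would generate peroxide. That antioxidant must also prevent cleavage before you credit oxidation.

If the pattern changes or cells die early, revise the exposure and choose from your own data. Otherwise, use menadione and compare caspase activity between targeting and scrambled oligonucleotides.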